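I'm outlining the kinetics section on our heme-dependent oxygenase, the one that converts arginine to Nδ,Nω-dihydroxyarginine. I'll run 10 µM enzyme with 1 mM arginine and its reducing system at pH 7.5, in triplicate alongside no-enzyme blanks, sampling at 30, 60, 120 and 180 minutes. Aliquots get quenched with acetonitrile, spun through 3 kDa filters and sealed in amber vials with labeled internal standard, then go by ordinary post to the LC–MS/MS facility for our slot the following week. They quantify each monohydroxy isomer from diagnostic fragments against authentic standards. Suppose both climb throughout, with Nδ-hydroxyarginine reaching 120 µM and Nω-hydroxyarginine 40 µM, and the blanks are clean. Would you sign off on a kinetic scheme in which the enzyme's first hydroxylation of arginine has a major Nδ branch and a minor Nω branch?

In the reaction tube, 160 µM of monohydroxy products from 10 µM enzyme would mean at least sixteen turnovers, so we aren't looking at material carried in on the protein. Clean blanks argue against the reducing system oxidizing arginine by itself. But the enzyme also makes dihydroxyarginine, and we need to know what becomes of that.

Acetonitrile and filtration remove the enzyme, while the dihydroxy product passes through with any small reductants and free metal ions. That mixture then spends days at uncontrolled temperature. Amber glass excludes light, but N-hydroxyguanidines are redox-active in the dark too. If the dihydroxy product loses either hydroxyl, we get one of the very isomers we are counting. A strictly ordered enzyme could then look branched.

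Would our controls catch this? The blanks never contain dihydroxyarginine, so they would stay clean. Later aliquots should contain more of it, so its breakdown products would climb with reaction time, reproducibly across triplicates. The internal standard can correct for loss of its matching analyte, but not for formation from something else. At the facility, diagnostic fragments and authentic standards make misidentification unlikely, yet they tell us only what is in the vial that week. We don't know that this conversion happens, but nothing here excludes it.

Even if both isomers are made in the reaction, each pool reflects formation minus consumption. Nδ-hydroxyarginine could dominate because it is a poor substrate for the second step, while most flux passes through Nω. The threefold ratio therefore cannot rank the branches.

We can be confident that these data alone would not establish the scheme, so we shouldn't sign off yet. We should repeat the experiment beside the instrument, injecting immediately after workup and including the first few minutes, when little second hydroxylation has occurred. Alongside that, we should send dihydroxyarginine in quenched blank mixture through the original postal delay to see whether either isomer appears.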